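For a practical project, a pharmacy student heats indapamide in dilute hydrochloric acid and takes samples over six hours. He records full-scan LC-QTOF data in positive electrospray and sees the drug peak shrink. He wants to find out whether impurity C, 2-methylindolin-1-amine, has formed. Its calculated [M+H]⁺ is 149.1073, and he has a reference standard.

Question 1. Which trace should he inspect first, and why?

Answer. He should inspect m/z 147.0917 ±0.003. This amine oxidises easily and can appear chiefly as [M+H−2H]⁺, so relying on 149.1073 risks a false negative. That ion serves only as support. Since the preference rests on little evidence, he should check it with fresh standard at low collision energy and in spiked hydrolysate.

Question 2. If that trace contains two peaks, can accurate mass identify impurity C?

Answer. It cannot, because protonated 2-methylindol-1-amine, an oxidation product, shares the ion's formula. He must match retention times, ideally using standards of both. A coeluting 149.1073 peak of the same shape suggests that the amine oxidised after the column.

Question 3. If neither ion appears, is hydrolysis excluded?

Answer. No, the released amine may have oxidised further. He should search for [M+H−4H]⁺ at 145.0760, then run negative mode for the other cleavage product, 4-chloro-3-sulfamoylbenzoic acid, at 233.9633. He should compare the products found with the amount of drug lost.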